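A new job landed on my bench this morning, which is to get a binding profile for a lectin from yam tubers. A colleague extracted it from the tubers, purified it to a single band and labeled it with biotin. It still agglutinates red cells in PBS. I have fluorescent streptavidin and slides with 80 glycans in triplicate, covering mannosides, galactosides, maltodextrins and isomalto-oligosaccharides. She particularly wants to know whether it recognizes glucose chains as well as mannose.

Could anything in my sample besides the lectin bind those glucose chains? That would be a concern with a maltose-binding protein fusion. The tag can cling to printed maltotriose and longer chains despite 10 mM maltose, and I would then use maltotriose, at 10 mM in the incubation and 1 mM in the washes. But this protein came straight from tubers and carries only biotin. There is no fusion partner to silence, so I will do an ordinary screen. Free maltotriose could actually hide the answer she is after.

My plan is as follows.

1. I will block the slide and make up PBS at pH 7.4 with 0.1% biotin-free BSA. The agglutination tells me that the labeled lectin is active in PBS.
2. I will put 0.5, 5 and 50 µg/mL lectin in separate wells, since I do not yet know how strongly it binds. A fourth well gets buffer and will serve as my streptavidin-only control.
3. After an hour in a humid box, I will wash twice with PBS containing 0.01% Tween-20 and once with PBS alone.
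4. I will add fluorescent streptavidin at about 1 µg/mL to all four wells and leave them for 30 minutes in the dark.
5. I will repeat the washes, spin the slide dry and scan it without saturating the detector.
6. After subtracting background, I will keep the glycans whose three spots are all positive and whose streptavidin-only spots are blank, then check how they respond to dose.

If maltodextrins or isomalto-oligosaccharides come through, I can report them as ligands on the same footing as any other hit. I will set their intensities beside those of the mannosides at a nonsaturating dose. If they stay dark while other glycans bind, I will tell her that I detected no binding to them under these conditions.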